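Two colours overlap in a micrograph, and a quick glance says that a protein lives in caveolae, small pits in the cell surface. It may really sit on a neighbouring pit coated with clathrin. Labelling those pits as well reveals whether the association holds away from them.

Biochemists can be fooled without a microscope. After a moderate spin of permeabilised cells, protein in the liquid seems to have escaped into the cytosol, but small vesicles stay suspended with their cargo. In each case, the method draws its boundary too generously.

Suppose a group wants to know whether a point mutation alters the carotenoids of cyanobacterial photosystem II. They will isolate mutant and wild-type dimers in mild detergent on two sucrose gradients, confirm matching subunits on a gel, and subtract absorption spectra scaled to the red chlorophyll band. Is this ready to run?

Here too, membership rests on turning up together, which lets bystanders pass as components. The dimer stands where the caveola did, and pigment in its detergent coat is the neighbour, invisible on a protein gel. In the related photosystem I, loosely held carotenoid can persist unequally through two gradients, counterfeiting a mutation effect at 350–520 nm. Photosystem II warrants the same suspicion: a richer coating on the wild type would read as a loss in the mutant.

Since no label marks the outsiders, the group should try separating them. They should record spectra, pass both samples through one more gentle gradient in parallel, and measure the dimers again. Loose carotenoid should fall away while the red difference holds steady; a changing red difference would suggest damage or free chlorophyll. Only features present at the same size before and after should be credited to built-in pigments.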